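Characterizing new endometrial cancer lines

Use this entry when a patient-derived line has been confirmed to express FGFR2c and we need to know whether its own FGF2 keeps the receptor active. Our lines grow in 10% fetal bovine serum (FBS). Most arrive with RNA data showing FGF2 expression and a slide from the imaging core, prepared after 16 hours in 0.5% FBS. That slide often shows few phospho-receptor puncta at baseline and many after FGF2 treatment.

The core's slide comes from starved cells, although our lines grow in full serum. Starvation can deplete cellular FGF2 while sparing the response to added ligand, so that slide cannot rule out a loop. This has been seen in only one endometrial line, and results in other cancers are mixed. Check every new line as follows.

1. Culture in 10% FBS for about 48 hours, to 60–70% confluence, so that all wells start from normal growth.
2. **Wash and keep the main arm in fresh 10% FBS for 16 hours.** Put a parallel arm in 0.5%. The first preserves any serum-dependent ligand production, and the second shows what starvation changes.
3. During the final 30 minutes, give each arm four treatments: vehicle, 10 ng/mL FGF2 with vehicle, 300 nM infigratinib, and both agents. These reveal basal activity, responsiveness and dependence on FGFR kinase. Supply the cofactor heparan sulfate at 5 µg/mL throughout.
4. Treat additional full-serum wells overnight with neutralizing anti-FGF2 or matched IgG to identify the ligand. Begin at 25 µg/mL and titrate, because that dose is borrowed from organoid growth assays. Avoid antibody species that the detection probes bind.
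5. Fix in 4% paraformaldehyde for 30 minutes, then perform proximity ligation with FGFR2 and phospho-FGFR antibodies. Include single-antibody wells to define background.
6. **Stain both arms for FGF2 in wells given no ligand.** Compare this with puncta divided by nuclei, because a starved negative is reliable only when ligand is retained.
7. Record a possible loop when FGF2 accompanies high, inhibitor-sensitive basal signal. Added ligand may do little if activation is nearly maximal. If starvation lowers both readings and added FGF2 restores puncta, continue in full serum. If ligand holds, low serum is acceptable and cleaner.
8. Confirm the source, since FBS can carry activators. Test whether signal outlasts a wash and 30 minutes in low serum, and whether FGF2 knockdown reduces it.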